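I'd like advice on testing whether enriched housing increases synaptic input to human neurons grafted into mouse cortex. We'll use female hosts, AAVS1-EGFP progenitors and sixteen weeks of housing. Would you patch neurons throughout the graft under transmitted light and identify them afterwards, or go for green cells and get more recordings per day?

Your second option assumes that a transgene stays active across a developing population. Cells in the wrong state can escape it and conceal the effect you want. In young zebrafish, a cell-killing transgene spares some pancreatic cells, probably because they haven't yet switched it on, and their regrowth can mask a slower route of repair.

Your escapers may instead be the older cells. EGFP can be silenced as human progenitors turn into neurons, even at AAVS1. If enrichment advances maturation and mature neurons go dark, green targeting could hide the benefit, although that bias remains unmeasured.

I'd use transmitted light. Fill cells with a red dye, record their native green brightness, and confirm them with human nuclear antigen and NeuN. Compare housing groups using all confirmed human neurons, including the dim and negative ones.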